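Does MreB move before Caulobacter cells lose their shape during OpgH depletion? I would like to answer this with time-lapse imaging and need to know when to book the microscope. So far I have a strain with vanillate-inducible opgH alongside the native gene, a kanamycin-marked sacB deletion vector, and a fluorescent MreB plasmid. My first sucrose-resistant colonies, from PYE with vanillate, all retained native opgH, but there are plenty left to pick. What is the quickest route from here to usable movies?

Restart in M2G with 0.5 mM vanillate, and use it both for the deletion and for adding the reporter. Either construction can fail in PYE, although the completed strains grow well there when induced. Your remaining colonies may contain almost no deletions.

1. Make M2G with 0.3% glucose, 9.3 mM NH4Cl, 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 10 µM FeSO4-EDTA, and 0.5 mM each of MgSO4 and CaCl2. For plates, add these to cooled, autoclaved water agar, giving 1.5% agar overall.
2. Reintroduce the deletion vector at 30°C. Recovery, kanamycin selection, antibiotic-free outgrowth, sucrose counterselection and patching all need M2G and vanillate, because nobody has identified the sensitive stage. Omitting inducer is lethal on this medium too.
3. Wait three to five days at each plating, judging by colony size. Allow several weeks overall before your booking.
4. Run PCR from outside the homology arms on about 24 colonies that resist sucrose and have lost kanamycin resistance. Zero hits has probability (1−f)^n for n independent colonies at deletion frequency f. Here it would indicate a yield under about 12%, which calls for checking medium and complementation.
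5. Verify vanillate dependence with dilution spots and microscopy. Induced cells should have normal shapes.
6. Transform the verified clone with the MreB plasmid, again entirely in M2G with vanillate, and repeat those checks.
7. Film washed cells without inducer beside an induced control. Either medium is now acceptable. Swelling near the stalked pole takes around five hours in PYE and longer in M2G, so begin early enough to catch any preceding MreB movement.

This advice rests on qualitative experience, and you can check it with a parallel PYE transformation. Osmolarity probably matters, but M2G also alters nutrition and growth rate, so do not assume that salted PYE will work.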